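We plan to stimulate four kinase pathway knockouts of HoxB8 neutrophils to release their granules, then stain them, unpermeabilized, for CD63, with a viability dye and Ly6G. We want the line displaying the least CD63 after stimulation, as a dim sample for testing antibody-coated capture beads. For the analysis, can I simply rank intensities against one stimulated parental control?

Dead cells binding antibody would be the usual worry, but your dye lets you exclude them.

A subtler issue is that one label can come from several compartments, and misleads when credited to just one. In worms, a fluorescent fatty acid highlights gut granules at one stage and mostly fat droplets at another. Likewise, CD63 can stay at half strength with myeloperoxidase release blocked, probably through other vesicles, and knockouts can start lower, so ranking release requires cargo and separate baselines.

Both effects may occur in your lines, but beads encounter surface CD63 however and whenever it arrived. Rank as you propose. Take median intensity on live neutrophils, divide by that day's parental value, average at least three experiments, and choose the lowest.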